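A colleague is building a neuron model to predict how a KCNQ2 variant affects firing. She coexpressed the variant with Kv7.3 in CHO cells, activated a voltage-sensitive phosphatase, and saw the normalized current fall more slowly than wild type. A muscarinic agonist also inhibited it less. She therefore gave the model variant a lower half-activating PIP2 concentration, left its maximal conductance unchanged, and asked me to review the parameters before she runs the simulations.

The usual reading takes resistance to depletion as tighter binding, but a channel that exchanges PIP2 slowly in both directions could resist both treatments while needing more lipid. Her model might then increase resting M-current when it should reduce it.

Before simulating, she should record both constructs with and without PIP5K, which raises PIP2, at fixed channel DNA amounts and subunit ratios. From absolute densities at +40 mV, she should calculate F = mean pA/pF with PIP5K / mean pA/pF without it, then bootstrap the difference between constructs.

If the variant has normal surface expression, low basal current, a larger F and rescue to wild-type levels, its modeled PIP2 requirement should go up. Healthy basal current and a smaller F would support her present choice. Partial rescue leaves the parameter unsettled.

Decay and recovery belong in separate kinetic terms and should not set a dissociation constant. Evidence for such reversals is narrow, so she should check this influential parameter with diC8-PIP2 concentration-response curves in excised patches.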